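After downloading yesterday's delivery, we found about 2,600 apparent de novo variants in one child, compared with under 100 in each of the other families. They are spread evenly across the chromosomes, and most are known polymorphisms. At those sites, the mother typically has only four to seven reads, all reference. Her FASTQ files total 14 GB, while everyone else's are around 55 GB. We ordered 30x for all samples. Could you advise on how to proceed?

The mother's data are almost certainly incomplete. Her files suggest about 8x coverage, so inherited variants are being missed in her and called de novo in the child.

First compare her files with the provider's manifest and checksums, run gzip -t, and check for missing lanes and matching R1 and R2 read counts. If anything is missing or truncated, download it again.

If everything matches, send the provider her read count and mean depth, and ask whether a run was left out. Otherwise, request a top-up to the 30x ordered, or a new library if duplication is high.

Hold this trio back meanwhile, since stricter filtering would also discard real mutations. Once her data are complete, realign and repeat joint calling. The count should fall below 100.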